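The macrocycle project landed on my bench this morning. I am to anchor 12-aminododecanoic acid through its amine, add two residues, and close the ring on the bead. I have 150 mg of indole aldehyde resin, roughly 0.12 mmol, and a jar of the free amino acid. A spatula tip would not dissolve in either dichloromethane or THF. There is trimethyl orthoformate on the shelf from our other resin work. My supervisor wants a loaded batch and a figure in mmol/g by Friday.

Solubility comes first. I could make an ester, but 3:2 acetic acid/methanol lets me use the jar as it is. Protonation would seem to rule out an imine, yet with excess amino acid the reaction works.

The choice I could easily get wrong is water removal. Habit says orthoformate, especially in acid, but a heap of 3 Å sieves should load about three times more. Support for that ratio is slim, and I could test it with small parallel batches when more resin arrives. For now I will use sieves, as beads so that I can separate them.

On Monday I will dissolve 517 mg of amino acid (20 equivalents) completely in 7.5 mL of glacial acetic acid. That joins the resin, 5 g of sieves and 5 mL of anhydrous methanol in a 50 mL polypropylene tube, shaken horizontally at 37 °C for 18 hours.

On Tuesday the sieves must go before I reduce. I will decant the resin and chase out the remainder with repeated rinses of its own supernatant. Then 226 mg of NaBH3CN (30 equivalents) in 2.5 mL of anhydrous methanol goes straight in, with 18 hours of stirring at room temperature. Hydrogen and possible HCN mean a vented tube, the hood and the cyanide waste bottle.

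On Wednesday I will wash with methanol until no dust remains, since dust would be weighed as resin, and dry to constant weight. After swelling in DMF, the resin gets 3 equivalents of Fmoc-OSu and 9 of DIPEA for 2 hours, followed by DMF, methanol and generous dichloromethane washes. Next come 2 equivalents of trityl chloride and 10 of DIPEA in dichloromethane for 18 hours.

On Thursday I will wash, dry, weigh a sample and strip its Fmoc with piperidine. With A read at 301 nm over 1 cm, mmol/g = A × mL × dilution / (7.8 × mg). My synthesis scale divided by this gives the resin to weigh out.

Before cyclizing, I must remove the trityl with acetic acid/methanol/triisopropylsilane (80:15:5) for 1 hour. Twelve carbons should be long enough to close, though good loading cannot promise that.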